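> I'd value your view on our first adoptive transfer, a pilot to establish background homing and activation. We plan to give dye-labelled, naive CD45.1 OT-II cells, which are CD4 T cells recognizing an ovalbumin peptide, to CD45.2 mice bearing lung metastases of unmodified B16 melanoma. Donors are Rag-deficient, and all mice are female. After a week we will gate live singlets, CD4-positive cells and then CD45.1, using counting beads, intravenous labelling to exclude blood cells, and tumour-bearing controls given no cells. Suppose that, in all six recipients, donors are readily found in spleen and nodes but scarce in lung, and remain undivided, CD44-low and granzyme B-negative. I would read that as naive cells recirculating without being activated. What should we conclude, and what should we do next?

Your reading is what the biology predicts, so let's see whether anything else could plausibly produce it. Unmodified B16 has no ovalbumin, and Rag-deficient donors cannot make the second receptors that might recognize something else. Naive cells use CD62L and CCR7 to enter nodes and have little reason to settle in lung tissue.

Could rejection explain their scarcity? The OT-II transgene is Y-linked in one line, but female donors are available in the commonly used line, and with all females there is no male antigen mismatch. Assuming the usual C57BL/6 background, ready recovery from spleen and nodes in all six mice argues against substantial rejection or failed injections.

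Could we be missing divided cells? Dye becomes unreadable after roughly seven or eight divisions, which is possible in a week, but you gate on CD45.1, so those cells would still appear. Homeostatic division should be minimal in hosts with a full T cell compartment. Granzyme B is weak evidence by itself in CD4 cells, but undiluted dye and low CD44 after seven days make a convincing case together.

Then there is lung recovery. If you transfer a million cells and about a tenth persist, you have a hundred thousand spread mostly through lymphoid organs. Even a generous one percent in lung tissue gives a thousand before extraction losses, so few events are expected. Cells trapped there just after injection should have left long ago. Your intravenous label removes the blood contribution, the beads give counts, and the mice given no cells define false events. A handful of lung events cannot support a detailed phenotype, but can establish a low background.

None of these alternatives holds up, so I am confident that the cells engrafted and distributed as naive cells, with little lung entry and no detectable activation at day seven. This says nothing yet about their response to a tumour carrying their antigen. The pilot has done its job, and I would go on to ovalbumin-expressing B16 alongside the unmodified tumour, using the same transfer and readout.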